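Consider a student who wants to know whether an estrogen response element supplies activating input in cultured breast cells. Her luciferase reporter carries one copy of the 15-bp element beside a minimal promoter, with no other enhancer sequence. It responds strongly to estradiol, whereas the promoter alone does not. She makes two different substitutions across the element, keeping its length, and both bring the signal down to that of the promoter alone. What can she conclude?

She can conclude that the element supplies the activating input in this reporter.

There are times when you should hesitate over that inference. Within a natural enhancer, a substitution may damage a local protein complex in a way that disables the surrounding sequence too. Several different substitutions can then silence an enhancer that would work with the whole neighborhood removed. There you would compare the substitutions with a regional deletion before calling the input required.

But look at what she cloned. The element is the entire insert. There is no remaining enhancer for a damaged complex to disable, and no neighborhood to remove or invert. Her promoter-only vector already shows what happens without the element.

So she proceeds in the ordinary way. She normalizes for transfection efficiency, divides the estradiol signal by the vehicle signal for each construct, and compares that induction across independent transfections. Agreement between two different substitutions makes an accidentally created binding site unlikely. She reports that this reporter needs the element to respond to estradiol.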